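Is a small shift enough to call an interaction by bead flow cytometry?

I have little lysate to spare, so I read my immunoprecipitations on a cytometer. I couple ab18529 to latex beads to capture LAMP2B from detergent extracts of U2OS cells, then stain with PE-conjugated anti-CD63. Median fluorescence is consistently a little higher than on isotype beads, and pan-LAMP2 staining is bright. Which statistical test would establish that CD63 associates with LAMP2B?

No test on those values can establish it, because you have not identified what is on the beads. Your capture antibody can collect a substantial amount of LAMP2A, an isoform that associates with CD63 and Alix. That could produce a small, repeatable shift over isotype beads with no contribution from LAMP2B. Pan-LAMP2 staining recognizes the shared luminal domain, so it would be bright either way.

Spend some lysate on one larger capture, elute it, and blot with anti-LAMP2A ab18528. Run an anti-LAMP2A capture and an IgG capture beside it. The co-capture has only been described qualitatively in one human line, and this will tell you whether it affects your beads.

If you find LAMP2A, remove it from your cells by targeting exon 9A. Verify that the extract still contains LAMP2B and CD63, then rerun the cytometry. You can assign CD63 to LAMP2B if the shift remains in that knockout and falls to background in a LAMP2B knockout. Meanwhile, say only that CD63 was captured by an anti-LAMP2B antibody that also recovers LAMP2A.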